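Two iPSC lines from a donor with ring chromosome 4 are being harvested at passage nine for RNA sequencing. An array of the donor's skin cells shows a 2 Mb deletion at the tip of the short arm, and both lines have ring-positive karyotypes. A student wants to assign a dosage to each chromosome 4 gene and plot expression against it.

Most people would assign one copy inside the donor's deletion and two elsewhere. That assumes an unchanged ring, yet iPSC rings can shed large segments while every metaphase stays ring-positive.

Bulk RNA pools all cells, so the relevant dosage is their mean copy number, C. Array signal relative to diploid DNA is C/2, making the log2 ratio L = log2(C/2). Hence C = 2 × 2^L, but only for the population sampled.

Therefore, array each line's DNA from the passage nine harvest, calibrate against regions of known dosage, and plot expression against each segment's measured C.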